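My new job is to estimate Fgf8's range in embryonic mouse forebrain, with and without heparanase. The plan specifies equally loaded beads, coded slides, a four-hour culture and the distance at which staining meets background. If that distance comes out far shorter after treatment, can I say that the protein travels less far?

Nothing gets observed between the trigger and the readout. A brief surge could subside in that gap and be scored as a feeble one. I remember that monkey blood cells can release interferon so promptly that blocking secretion late traps little to stain, making responders look inactive.

Here the fleeting signal would be tissue Fgf8, and I'd underestimate its reach. After heparanase, the profile is known to top the control at one hour and approach background by four. The beads change too, losing around half their signal while controls stay level. Whether that reflects release or instability is unsettled.

A short range could thus partly reflect a failing source. I need explants fixed at one, two and four hours, each with a reading from just inside the bead's rim. I'll report any depletion and compare ranges only before the rims diverge.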